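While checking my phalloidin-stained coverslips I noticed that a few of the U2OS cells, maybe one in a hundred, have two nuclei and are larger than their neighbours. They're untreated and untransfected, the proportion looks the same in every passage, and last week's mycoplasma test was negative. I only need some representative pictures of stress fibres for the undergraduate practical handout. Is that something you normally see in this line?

Yes, that's normal for U2OS. It is an aneuploid, chromosomally unstable cancer line, and the occasional cell fails cytokinesis and ends up larger, with two nuclei. About one in a hundred, steady across passages and with a negative mycoplasma test, is nothing to worry about.

Go ahead and take your pictures. Choose well-spread cells with a single nucleus in a subconfluent area, focus near the coverslip where the stress fibres are sharpest, and add a scale bar. Greyscale usually prints better than red or green on a handout. If the students will be looking at these cells themselves, add a line saying that they may spot the odd binucleate one.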